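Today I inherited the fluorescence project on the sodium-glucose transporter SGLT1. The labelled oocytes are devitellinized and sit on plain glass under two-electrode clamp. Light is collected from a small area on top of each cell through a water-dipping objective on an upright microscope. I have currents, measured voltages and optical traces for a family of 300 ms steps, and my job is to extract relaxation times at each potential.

Peeled oocytes on glass make me stop and ask which membrane supplies the light. When it is the underside, as in TIRF, charging current must squeeze through a narrow cleft, and the local voltage lags behind the electrodes. That arrangement calls for a hydrated polymer cushion beneath the cell.

Here the objective looks at the top, which faces open bath. Current reaches it freely, so the recorded voltage describes the membrane I am observing. Coating the glass would gain me nothing for these optical measurements, and I can use the existing traces.

I will correct for bleaching with sweeps at the holding potential, average the repeats and express the changes as ΔF/F. Then I will read the settling time from the voltage record and fit each trace from that point with an exponential, adding a second only if the residuals demand it. I will plot the time constants against measured potential and, as always, flag any that approach the clamp's settling time or the detector's filter limit.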